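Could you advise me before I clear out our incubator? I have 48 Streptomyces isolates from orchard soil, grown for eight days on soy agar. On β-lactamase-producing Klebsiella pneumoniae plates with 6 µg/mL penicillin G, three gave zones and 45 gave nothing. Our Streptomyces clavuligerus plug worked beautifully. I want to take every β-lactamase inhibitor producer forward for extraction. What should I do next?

Keep those 45. Weak producers can stay invisible at 6 µg/mL, probably because the enzyme they leave active still handles that little penicillin. Your control is too strong to warn you of this.

Replate all 48 at 0, 6 and 60 µg/mL, adding 0, 10 or 100 µL of 60 mg/mL stock per 100 mL of agar. Pursue every penicillin-dependent zone, even one appearing only at 60. Treat that dose as a lightly tested starting point, and lower it if the lawn thins. Only isolates blank throughout should be logged as "not detected."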